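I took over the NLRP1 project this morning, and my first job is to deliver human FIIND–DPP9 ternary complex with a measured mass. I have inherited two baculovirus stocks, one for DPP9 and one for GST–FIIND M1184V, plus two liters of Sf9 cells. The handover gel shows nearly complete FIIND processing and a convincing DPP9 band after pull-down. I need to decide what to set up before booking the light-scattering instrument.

Counting the parts, I need DPP9, one whole FIIND, and another UPA with its N-terminus free. Where would that last piece come from? The processing on the gel doesn't provide it, because cut FIIND remains one very stable particle. Cells liberate UPA by degrading NLRP1's N-terminal portion, so better cleavage won't help me.

The pull-down doesn't reassure me either. Binary binding has a Kd around 3 µM. At 0.5 µM free FIIND, occupancy is 0.5/(3 + 0.5), or roughly 15%. I would end up weighing almost empty DPP9.

I'll therefore make a third virus, with SUMO immediately ahead of UPA residue 1213, and infect with all three. After GST capture and tag removal, I'll run gel filtration, discard void and oligomer fractions, and reinject at 0.5–1 mg/ml for SEC–MALS.

I expect two overlapping peaks, which I'll fit individually. The earlier should be 250–265 kDa. Not every lab sees the same behavior, so I'll also purify a two-virus batch and check whether it stays at 190–200 kDa.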